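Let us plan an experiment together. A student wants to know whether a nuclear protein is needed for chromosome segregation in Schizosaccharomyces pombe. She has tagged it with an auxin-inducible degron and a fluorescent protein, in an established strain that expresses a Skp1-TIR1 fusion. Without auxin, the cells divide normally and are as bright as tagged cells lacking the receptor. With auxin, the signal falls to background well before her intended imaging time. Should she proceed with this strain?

How quickly a degron signal falls depends on both the receptor design and the host. In Saccharomyces cerevisiae, fusing Skp1 to rice TIR1 can slow depletion while preserving the baseline, so someone who needs speed there should start with plain TIR1. Our student, however, works in fission yeast, where the fusion improves depletion. Her own measurements also show an intact baseline and timely loss. She should keep the strain, add auxin and score segregation as planned, with the usual solvent-only and auxin-treated untagged controls.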